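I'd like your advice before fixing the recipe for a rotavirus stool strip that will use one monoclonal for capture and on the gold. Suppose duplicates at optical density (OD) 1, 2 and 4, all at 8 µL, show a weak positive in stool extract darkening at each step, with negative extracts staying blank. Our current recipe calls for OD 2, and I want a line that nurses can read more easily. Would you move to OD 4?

Yes, I would. The concern with using one clone on both sides is that extra conjugate sometimes makes the line fainter, as it does in lumpy skin disease virus and foot-and-mouth disease virus strips. That outcome isn't consistent from lab to lab, which is why each strip's direction has to be checked.

The readings you describe are that check. They cover half, current and double OD at one volume, in duplicate and in the real matrix. The weak positive gains at both steps while the negatives show nothing. Whatever is happening on the antigen's surface, more conjugate helps your strip over this range, and another virus's behavior is no reason to hold back.

Keep the antibody loading and the 8 µL volume as they are, because changing either could shift the best OD. Make the next lot at OD 4 and confirm it with your normal serial antigen dilutions and negative extracts, taking any detection limit you quote from that series. Then write OD 4 into the recipe.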